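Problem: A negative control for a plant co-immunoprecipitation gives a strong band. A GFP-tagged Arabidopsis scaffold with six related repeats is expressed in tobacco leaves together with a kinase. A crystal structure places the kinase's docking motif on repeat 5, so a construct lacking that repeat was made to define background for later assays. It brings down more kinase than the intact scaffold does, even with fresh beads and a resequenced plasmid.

A pulldown band pools the contributions of every site the partner can reach. Below saturation, each contributes roughly its accessible fraction divided by its dissociation constant. If the scaffold folds shut, the intact protein gives a low, masked baseline. Removing repeat 5 may loosen the fold and uncover more binding than it takes away, so the deletion cannot be assumed to define background.

Check first whether repeat 5 adjoins a contact that holds the scaffold closed. If so, a gain is reasonable. A destabilising substitution may do the same thing.

Confirm the gain in at least three experiments, dividing kinase signal by captured bait and including GFP alone. Avoid fold changes if wild-type is near background. Then test short fragments, including repeat 5, its relatives and a predicted non-binder. Binding elsewhere indicates extra sites and leaves the crystal structure standing. Opening remains a hypothesis until you test an independent activating mutation with and without the deletion.

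For a better control, change the motif's most buried hydrophobic residues to alanine, and verify that this kinase loses binding to both scaffolds.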